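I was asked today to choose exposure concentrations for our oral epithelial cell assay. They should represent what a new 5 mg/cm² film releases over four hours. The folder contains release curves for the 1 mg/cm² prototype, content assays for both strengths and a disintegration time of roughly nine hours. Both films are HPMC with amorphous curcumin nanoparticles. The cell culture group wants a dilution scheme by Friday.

Nine hours to disintegrate means those amorphous particles sit inside gel for my entire exposure window. At five times the loading, dissolved curcumin could accumulate and precipitate before escaping. HPMC's reputation for inhibiting crystallization is no guarantee. I cannot scale the prototype upward, or even use its output as my lowest concentration, because the new film might deliver under half as much.

I will first run both strengths in simulated saliva, with low standards and minimal dilution, and compare full curves in mg/cm² and percent. Then I will calculate concentration as measured payload × area × fraction released ÷ volume. As a placeholder, 4 mg/cm² × 1 cm² × 0.03 ÷ 50 mL gives 2.4 µg/mL. The dilution series will bracket the measured value, adjusted to the volume we want to represent.

The mechanism is not firmly established, so if release is poor I will check medium solubility, residual drug and the spent film's diffraction pattern. I would also recommend a faster-disintegrating starch matrix before anyone spends cells on this film or time on plasticizers.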